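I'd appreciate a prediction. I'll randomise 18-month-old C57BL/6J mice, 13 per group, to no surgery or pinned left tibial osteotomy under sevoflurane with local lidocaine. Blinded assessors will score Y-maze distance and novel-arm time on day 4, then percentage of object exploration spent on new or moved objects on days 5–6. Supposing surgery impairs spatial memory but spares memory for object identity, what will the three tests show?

All three tests rely on a mouse's preference for whatever it recognises as new. Choosing the novel arm or a moved object requires memory for places, which depends heavily on the hippocampus. Choosing a new object requires memory for identity, which leans more on perirhinal cortex.

A sore leg could mimic forgetting if it kept mice from reaching the arms or objects. However, a pinned tibia generally bears weight within days, and these tasks need only short walks. The object scores are shares of total exploration, so moving somewhat less does not itself erase a preference. Both object tests also make the same physical demands, and Y-maze distance will show any appreciable slowing.

I would therefore expect operated mice to cover about the same distance as controls but spend less time in the novel arm. Their share of exploration at the moved object should fall towards chance, which is 50% with two objects, while controls favour it. Both groups should prefer the new object to a similar degree.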